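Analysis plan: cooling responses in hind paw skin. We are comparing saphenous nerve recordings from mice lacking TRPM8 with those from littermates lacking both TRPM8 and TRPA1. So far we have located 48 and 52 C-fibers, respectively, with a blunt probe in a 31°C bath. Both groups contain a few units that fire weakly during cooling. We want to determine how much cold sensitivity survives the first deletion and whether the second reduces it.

Concluding now that both lines retain the same feeble response could understate what survives and overlook a role for TRPA1. A class unseen among n units may still form about 3/n of the population, here 6%. It could fire strongly to cold while having ordinary von Frey thresholds and conduction velocities.

We will therefore run two searches in both lines and in wild types. Probe-located units will all be cooled and will alone supply the percentage of responders. We will collect these afresh at the baseline below, so that holding temperature cannot explain differences between searches. The separate cold search will proceed as follows.

1. Keep the bath at 33–35°C, with increased flow for quick rewarming. Our present setting may conceal thresholds near 31°C.
2. Divide filaments until each carries C-fiber activity and one to five mechanical fields, and use these to set a gain that resolves small spikes.
3. Guide a 1 cm³ ice cube slowly just over the corium, never touching it. Watch for an immediate, brisk discharge that ends soon after withdrawal.
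4. Ring the spot, verify a single unit, let it rewarm, and cool to about 7°C over 60 seconds.
5. Check mechanosensitivity, because ice reveals both nociceptors and pure thermoreceptors.
6. Record all filaments, including negative and multi-unit ones, testing at least 100 per genotype. Incidence is positive filaments divided by filaments tested.

We will compare spike count, peak rate, threshold and static fraction, defined as near-plateau spikes divided by total spikes. The temperature trace will set that window, for example seconds 16–60. Because ice favors vigorous units, we will plot the searches separately before any pooling.

We will call a class depleted only after comparable search effort. A handful of fibers is only suggestive, so attributing them to TRPA1 will also require testing an antagonist on those found in single knockouts.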